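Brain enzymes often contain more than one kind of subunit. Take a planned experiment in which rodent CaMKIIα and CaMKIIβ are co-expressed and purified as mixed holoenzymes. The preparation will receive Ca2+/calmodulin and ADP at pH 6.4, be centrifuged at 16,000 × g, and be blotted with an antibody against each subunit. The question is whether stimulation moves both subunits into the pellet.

The ordinary spin is adequate here. A force of 100,000 × g becomes necessary when β is tested as a pure homomer at 0.5 µM, because its response barely registers at 16,000 × g. In co-expressed heteromers, β belongs to the same holoenzymes as α, and induced pelleting of both is readily detected at the lower force. The result will describe the mixed enzyme, which is what the experiment asks about. Centrifuge induced and non-induced samples at 16,000 × g for 30 min at 4 °C, and compare each subunit's pellet with its control.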